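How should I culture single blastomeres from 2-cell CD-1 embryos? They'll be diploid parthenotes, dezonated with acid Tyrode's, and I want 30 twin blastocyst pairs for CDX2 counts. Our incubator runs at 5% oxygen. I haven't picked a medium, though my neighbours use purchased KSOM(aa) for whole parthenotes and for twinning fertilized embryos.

Best answer: You'd be stacking two procedures that your neighbours only do singly. A recipe's record with each says little about the stack, since one procedure may change what the other demands of it.

With parthenogenesis plus splitting, borrowing their numbers could leave you badly short. Homemade KSOM(aa) can largely fail split B6C3F1 parthenotes at atmospheric oxygen while supporting both kinds of embryo your neighbours grow. The reason is unknown. Your strain, oxygen level and purchased medium are untested, so treat this as a suspicion to check.

I'd start with SAGE 1-Step or another commercial single-step human IVF medium. Divide each activation batch between that and your neighbours' medium until each has about 25 split parthenotes. After 72 hours, tally pairs with two, one or no blastocysts. Take the better medium, and budget for your 30 pairs using the lower confidence bound of its two-blastocyst fraction, plus activation and handling losses.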